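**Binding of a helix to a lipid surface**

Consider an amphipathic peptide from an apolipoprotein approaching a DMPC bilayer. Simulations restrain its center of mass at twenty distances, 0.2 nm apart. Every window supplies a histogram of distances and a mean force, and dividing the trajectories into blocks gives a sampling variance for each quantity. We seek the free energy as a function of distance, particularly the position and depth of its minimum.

A Gaussian process divides observations into signal and noise. Whatever the noise cannot absorb must be treated as signal. Fixing the noise at sampling variances therefore leaves no room for an imperfect kernel, and the learned length scale can collapse, distorting the minimum.

Instead, write the observation covariance as the kernel covariance plus blockdiag(σf²I, σd²I). Histogram free energies share σf, and mean forces share σd. Infer both together with the kernel parameters, however precise the block estimates are. Then check that the length scale has not fallen far below the window spacing.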